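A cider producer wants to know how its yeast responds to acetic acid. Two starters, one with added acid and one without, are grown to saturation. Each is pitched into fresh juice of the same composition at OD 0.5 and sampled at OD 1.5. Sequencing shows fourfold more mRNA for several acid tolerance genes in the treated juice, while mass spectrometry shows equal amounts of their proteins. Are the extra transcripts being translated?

Transcripts turn over quickly, whereas stable proteins persist. Harvested protein therefore mixes an inherited fraction, f = 0.5/1.5, with new synthesis. With mRNA ratio r, and treated and control starter levels T and C relative to steadily growing controls, the protein ratio is

[fT + (1 − f)r] / [fC + (1 − f)].

Hypothetically, T = 2 and C = 8 give exactly 1 despite normal translation. Such a reversal is possible because untreated starters accumulate their own inducing metabolites, even with matched juice and no classic stationary-phase genes involved. Measure these proteins in both starters before blaming translation.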